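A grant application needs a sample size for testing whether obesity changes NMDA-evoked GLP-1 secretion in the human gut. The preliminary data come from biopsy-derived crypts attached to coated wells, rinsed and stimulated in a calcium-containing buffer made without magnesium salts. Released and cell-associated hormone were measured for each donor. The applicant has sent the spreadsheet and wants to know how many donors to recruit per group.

Most people would put the preliminary standard deviation σ and target difference Δ into n ≈ 16σ²/Δ², for 80% power at two-sided 5% significance. First consider where σ comes from.

Each value is 100S/(S + L), where S is released hormone and L is hormone left in cells. Without Mg²⁺, primary crypts can quickly lose their hold despite the calcium, although GLUTag cells cope well. Loss during rinsing shrinks both amounts, weakening the signal. Losing a fraction d during stimulation changes the value to 100S/[S + (1 − d)L]. When S is small, that multiplies it by roughly 1/(1 − d). Uneven loss thus distorts both the mean and σ, and doubling σ quadruples n.

Obtain fresh estimates with 1.2 mM Mg²⁺ in rinses and incubations. Reports of detachment are anecdotal, so check whether these crypts accept 0.6, 0.3 or 0.1 mM during a full mock stimulation. Require before-and-after crypt counts, LDH leakage, baseline output and forskolin/IBMX responses comparable to 1.2 mM. Calculate n from data gathered in the accepted buffer, allowing for residual channel block when choosing Δ.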